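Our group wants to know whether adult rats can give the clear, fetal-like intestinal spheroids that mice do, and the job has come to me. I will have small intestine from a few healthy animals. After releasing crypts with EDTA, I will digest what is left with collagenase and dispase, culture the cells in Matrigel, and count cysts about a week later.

Empty domes would tell me little, because even in mice, direct embedding of this fraction fails for roughly two animals in three. Allowing attachment first makes most or all mice productive. So I'll spread the cells in liquid growth medium over already set Matrigel, give them an hour at 37°C, draw off the liquid, and only then add covering gel. A gel base under cells mixed into gel provides no such attachment period. The benefit is not established in rats, so I'll divide each digest between this arrangement and ordinary domes.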